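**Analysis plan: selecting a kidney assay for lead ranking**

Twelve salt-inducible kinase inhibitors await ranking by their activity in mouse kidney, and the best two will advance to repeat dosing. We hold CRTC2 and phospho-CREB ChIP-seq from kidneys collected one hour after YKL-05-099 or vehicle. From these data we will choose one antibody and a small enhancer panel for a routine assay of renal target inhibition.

**Rationale.** Choosing the largest fold changes could select an assay for parathyroid hormone (PTH) release. YKL-05-099 can elevate PTH, which increases phospho-CREB severalfold at responsive enhancers, so we could advance the wrong leads. Evidence for the elevation differs among laboratories, and we will verify it ourselves.

**Additional data.** Before selecting markers, we will profile PTH and FGF23 at 0.5, 1, 3, 8 and 24 hours. We will add ChIP-seq for an unrelated inhibitor, SK-124, at one hour and for PTH at 30 minutes, each with matched vehicle. The comparator must recruit CRTC2 without elevating PTH.

**Marker selection.** For every factor and enhancer, we will compute the treated-to-vehicle ratio of normalized density and review raw counts for weak baselines. Signals reproduced by both inhibitors will qualify. Signals restricted to PTH and a PTH-elevating drug will be excluded, however large. The final panel must still respond under PTH receptor blockade.

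**Ranking.** Every lead will receive its own hormone profile. Since PTH also recruits CRTC2, leads that elevate it will be retested under blockade before being ranked.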